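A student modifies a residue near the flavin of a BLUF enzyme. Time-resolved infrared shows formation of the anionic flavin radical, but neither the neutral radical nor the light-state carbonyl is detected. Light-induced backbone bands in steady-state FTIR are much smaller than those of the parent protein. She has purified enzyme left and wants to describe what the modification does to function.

**1. Does the FTIR confirm that the enzyme is inactive?**

No. An enzyme with both signatures can have nearly normal kcat/KM. The pulsed experiment reports yield per excitation, so it can overlook rare events that build up a long-lived signaling state under a lamp. FTIR reports the change from dark to light, so it overlooks molecules that were active beforehand. Both results can therefore be negative in a working enzyme.

**2. Which quick observation is more informative?**

She should compare visible absorption in darkness and during sustained illumination. A flavin red shift, even well short of the parent's, suggests that signaling state accumulates. Its link to activity rests on little evidence, so she should run an assay even if no shift appears.

**3. What settles the question?**

She should measure rates under continuous light across substrate concentrations, fit v = kcat[E][S]/(KM + [S]), and compare kcat, KM and their ratio with the parent's. She should also compare absolute dark rates. A raised dark rate would support pre-activation, which, like low yield, remains a proposed explanation until tested.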